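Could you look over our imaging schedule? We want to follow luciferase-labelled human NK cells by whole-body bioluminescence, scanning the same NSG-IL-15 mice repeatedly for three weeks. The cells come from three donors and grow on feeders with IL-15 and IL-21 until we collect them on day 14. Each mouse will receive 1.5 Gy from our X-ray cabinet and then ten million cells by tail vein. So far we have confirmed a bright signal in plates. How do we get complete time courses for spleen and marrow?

Complete time courses require mice that tolerate the transfer. Cells collected directly from stimulation are still activated and can cause weight loss within two days. With some donors it is severe enough to end an animal's scans.

Build in a rest. Grow extra cells, wash them on day 12, and culture them for two days with no cytokines at all, not even IL-15. Treat all three donors alike. Before injection, recount live cells and check against an unrested sample that CD69 has dropped while CD16, NKp46, NKG2D and CD38 remain.

Irradiate on day 10. Your 1.5 Gy is reasonable for NSG-IL-15 mice, subject to checking on your cabinet, whereas NOG-IL-15 mice should start at 0.9 Gy.

Labs report mixed results, so first try each donor alongside mice given radiation alone. Take weights before irradiation, at injection and daily. If the cells still cause losses, rest them for up to four days, provided they stay viable.

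Blood and spleen engraftment should be preserved, but effects on marrow homing are unknown. Your question therefore also needs a closely monitored unrested arm.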